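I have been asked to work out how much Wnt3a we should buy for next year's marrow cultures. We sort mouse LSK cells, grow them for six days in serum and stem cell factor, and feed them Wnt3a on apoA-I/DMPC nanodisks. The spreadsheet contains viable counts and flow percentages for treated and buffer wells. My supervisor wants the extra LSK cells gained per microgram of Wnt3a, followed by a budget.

Before I divide by micrograms, I need to know how much of the gain the Wnt3a buys. Empty disks can raise both total and absolute LSK counts in this kind of medium, even without detectable β-catenin stabilization. Subtracting buffer could therefore flatter the expensive ingredient. Nor can I call that estimate conservative because HDL suppresses progenitors, since that idea comes largely from mutant or fat-fed mice and LDL-stimulated cultures.

I will request buffer, empty-disk and loaded-disk wells side by side from several independent sorts. The disks must match in lipid composition and in lipid and apoA-I dose, with feeding and residual detergent equal throughout.

For each well, LSK number is viable count times the LSK fraction of viable cells. Within each sort, empty divided by buffer gives the carrier effect, and loaded divided by empty gives the added Wnt3a effect. My budget figure is (loaded LSK number − empty LSK number) divided by micrograms of Wnt3a used.

Evidence for carrier-driven growth comes from one laboratory, so I will leave the budget provisional until we have measured ours.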